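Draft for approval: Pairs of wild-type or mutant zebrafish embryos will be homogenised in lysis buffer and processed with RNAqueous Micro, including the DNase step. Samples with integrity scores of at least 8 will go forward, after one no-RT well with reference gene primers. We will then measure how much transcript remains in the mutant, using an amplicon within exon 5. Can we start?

Comments: The draft takes both a removal step and its check on trust. A cleanup can be incomplete, and a blank control shows only that the residue is below that control's detection limit. Anything that the final assay also recognises still adds to the result.

An amplicon within one exon is copied from genomic DNA too. This would raise the mutant's small signal proportionally more than the wild type's, understating the loss of transcript. Integrity scores won't warn you.

At this input, DNA outlasts the RNAqueous DNase, and some outlasts a second treatment. The gDNA Eliminator column of RNeasy Plus Micro clears nearly all of it, for reasons not established. The evidence is narrow, so revise and verify as follows.

1. Change to RNeasy Plus Micro. If you must keep RNAqueous, plan an extra digest without assuming that it removes everything.
2. Test 2 ng of RNA without reverse transcription, confirming that the reference primers can amplify genomic DNA.
3. Add a multicopy repeat assay, which detects what the reference misses, and no-template controls.
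4. Proceed if only the repeat amplifies weakly. If the reference also does, digest with a heat-labile double-strand-specific DNase and retest.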